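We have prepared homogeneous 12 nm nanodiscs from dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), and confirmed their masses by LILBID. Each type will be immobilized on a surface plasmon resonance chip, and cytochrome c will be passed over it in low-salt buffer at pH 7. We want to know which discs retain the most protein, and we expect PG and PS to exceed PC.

Binding here takes place in water, between a positively charged protein and the exposed face of the bilayer. Dioleoyl PC, PG and PS do tie when one counts lipids left on the scaffold after LILBID disruption, possibly because the scaffold mainly contacts tails. Our discs remain whole, and cytochrome c meets their headgroups directly, so the electrostatic prediction stands. We will subtract the reference channel, normalize for disc loading and compare responses across a concentration series, expecting more binding to PG and PS.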